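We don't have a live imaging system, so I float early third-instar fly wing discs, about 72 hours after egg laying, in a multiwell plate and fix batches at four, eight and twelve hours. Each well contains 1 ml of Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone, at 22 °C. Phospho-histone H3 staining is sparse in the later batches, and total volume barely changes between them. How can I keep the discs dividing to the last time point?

Most people would reach for insulin, or perhaps methoprene to mimic juvenile hormone. Hold off on both. Methoprene reportedly does not help young explants, and neither addition removes extracellular adenosine, which can inhibit division. The larva secretes enzymes for that job, and your discs lose that supply in a well just as they would on a microscope.

Try adenosine deaminase first. Add 8.3 µl of a freshly made 10 µg/ml solution to 10 ml of your medium, giving 8.3 ng/ml, and prepare a matching batch with vehicle. Dissect siblings straight into one or the other, using several wells per condition. Fix a starting group as well as your usual batches. Count mitoses and measure volumes from stacks, since area misses thickening. For late growth, calculate ln(V₁₂/V₈)/4 per hour from the mean volumes at twelve and eight hours.

If growth lasts longer with the enzyme, keep it in your recipe. This advice rests on qualitative experience, and preparations differ, so record the specific activity and titrate if needed. Should that fail, look at oxygenation and insulin signalling.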